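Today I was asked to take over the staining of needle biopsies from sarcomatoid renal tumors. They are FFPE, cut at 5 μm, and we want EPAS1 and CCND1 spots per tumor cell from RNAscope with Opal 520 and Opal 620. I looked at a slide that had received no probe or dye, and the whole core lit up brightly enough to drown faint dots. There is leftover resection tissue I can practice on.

With Opal, no dye arrives until amplification is over, so I can bleach right after AMP3, before any HRP. The trees should endure that, while bleaching before hybridization would cost me spots, probably by damaging RNA. I'll use fresh 4.5% peroxide with 24 mM NaOH in PBS for half an hour on a white lightbox, rinse thoroughly, and then develop. Since the evidence is slim, I'll first check PPIB counts and dapB on bleached and unbleached resection sections, imaged identically. If counts slip, I'll shorten the soak without moving it.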